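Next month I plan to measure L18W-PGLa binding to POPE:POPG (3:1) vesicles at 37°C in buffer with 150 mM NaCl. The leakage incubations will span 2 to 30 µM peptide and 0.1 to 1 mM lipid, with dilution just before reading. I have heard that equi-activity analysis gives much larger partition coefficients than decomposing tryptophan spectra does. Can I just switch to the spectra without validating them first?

Start with spectra, but do validate them. In your system the leakage coefficient is indeed up to about eight times larger, yet a disagreement cannot tell you which side is right. Leakage might fold in insertion, translocation and defect formation, while spectra might mistake bound peptide with a water-exposed tryptophan for free peptide.

Before the full series, take two or three compositions and compare both estimates with the peptide remaining after centrifuging out the vesicles. Keep concentrations, buffer, temperature and timing identical, and carry a lipid-free tube through to measure losses.

Equilibrate dye-free spectral samples for 1 hour, excite at 280 nm with stirring, and subtract vesicle blanks. Fit two log-normal bands, one with the position and width of peptide in buffer, near 355 nm, and one floating near 330 nm. Free peptide F equals the reference concentration multiplied by the free-band amplitude relative to the reference. Bound peptide per lipid is (total − F)/lipid.

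Cover your concentrations before dilution, since the coefficient moves up and down with both peptide and lipid. Adopt the spectra where centrifugation agrees, and use centrifugation where it doesn't.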